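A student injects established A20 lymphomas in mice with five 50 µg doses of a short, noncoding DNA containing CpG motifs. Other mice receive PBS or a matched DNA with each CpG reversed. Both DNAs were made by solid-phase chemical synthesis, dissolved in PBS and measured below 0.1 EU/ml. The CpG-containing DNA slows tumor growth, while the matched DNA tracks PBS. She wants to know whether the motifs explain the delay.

**1. When can DNA that passes an endotoxin test slow tumors through contamination?**

This can happen with plasmid grown in bacteria. Even endotoxin-free kits may leave an immunostimulant that the Limulus assay overlooks. The evidence is limited, but for such DNA it is sensible to compare tumor growth with and without Triton X-114 extraction before crediting CpG motifs.

**2. Does that concern apply to her material?**

It does not. Her DNA was chemically synthesized, so there was never a bacterial lysate from which anything could co-purify. Detergent extraction and an extra animal pilot would serve no purpose here. She also used no carrier that would require its own control.

**3. How should she analyze and interpret the experiment?**

She should proceed in the ordinary way, fitting log tumor volume over time in a mixed model that accounts for repeated measurements of each mouse. She should report the growth-rate difference between the two DNAs with its confidence interval. Since they differ only at the motifs, a clear difference supports a CpG-dependent effect, consistent with TLR9 activation.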